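Why would a leaf hair rich in pectin refuse a pectin stain? Detach Arabidopsis hairs gently, and most stay pale after five minutes in Toluidine Blue. Vortex them off, and they colour quickly, probably because injury lets the dye in.

Or ask why dried, alkali-treated cellulose barely accepts a polymer graft until it has soaked for a day. Its reactive groups are there all along, probably hidden behind collapsed pores. Both materials seem unreactive when they may merely be inaccessible.

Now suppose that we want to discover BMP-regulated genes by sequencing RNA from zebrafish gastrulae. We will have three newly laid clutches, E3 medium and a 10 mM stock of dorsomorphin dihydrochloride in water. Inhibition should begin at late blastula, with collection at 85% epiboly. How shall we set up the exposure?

We too are treating something closed, and the less that penetrates, the smaller the response. For dye, read inhibitor; for the undamaged hair or dried fiber, read the embryo within its chorion. Expression changes could shrink, dropping real targets from our list.

We cannot just soak for longer, because development won't wait. So take the chorions off before dosing. On one laboratory's evidence, leaving them on greatly weakens this salt's effect, probably by hindering entry. At three hours, put all embryos, controls included, in 0.5 mg/mL pronase until the first chorions collapse. Wash three times and settle them on agarose. At sphere stage, give 10 μM drug or water, and raise a few siblings to confirm moderate dorsalization before you sequence.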